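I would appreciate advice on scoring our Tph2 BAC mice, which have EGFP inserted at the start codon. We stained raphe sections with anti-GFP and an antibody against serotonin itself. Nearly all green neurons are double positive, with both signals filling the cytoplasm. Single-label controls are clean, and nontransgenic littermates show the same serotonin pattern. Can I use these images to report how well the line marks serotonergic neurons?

Yes, go ahead and count them. Co-staining becomes circular when a reporter retains a piece of the native protein and the validating antibody binds that piece. Your antibody detects serotonin, a small molecule, so leftover TPH2 residues would not provide its target. Cytoplasmic staining is also expected for serotonin. Score single confocal planes, including faint neurons. Divide double positives by all green neurons to show how selective the line is, and by all serotonin-positive neurons to show how complete the labeling is. Report both for each mouse.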